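When does a standard procedure become part of the result? Heart cells grown from stem cells are often driven electrically at a common rate for fair comparison. Doing so can mask inherited differences in the length of each electrical beat, probably by pre-empting the voltage drift that precedes a natural one.

Similarly, bacteria loaded with a metal isotope are given unlabelled metal so that the isotope's departure can be followed. A dose approaching that which inhibits growth can slow the departure, perhaps by impairing the cells or diluting the label inside them.

Each procedure acts on a living system, so even the baseline is a treated one. Our imaging users should bear this in mind with jobs like the following.

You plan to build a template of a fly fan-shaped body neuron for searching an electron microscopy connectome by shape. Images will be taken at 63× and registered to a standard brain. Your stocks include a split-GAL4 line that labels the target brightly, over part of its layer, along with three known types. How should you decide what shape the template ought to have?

Every image from that stock shows a neuron that lived with the driver, just as every paced beat follows a stimulus. Limited evidence suggests that a split-GAL4 line can truncate arbors, possibly through toxicity. An average of many sharp images could then be too narrow, ranking a columnar neuron above the true, layer-spanning match.

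Pacing can be slowed and metal reduced, but no driver dose is known to be safe, so we recommend an outside comparison. First measure the three known types, as fractions of layer width, in this line and in others. Then locate your target through an unrelated driver, or in the connectome using only its soma, tract and other arbors. Build in the partial arbor if that source confirms it. While it remains unconfirmed, search with both partial and full-width templates.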